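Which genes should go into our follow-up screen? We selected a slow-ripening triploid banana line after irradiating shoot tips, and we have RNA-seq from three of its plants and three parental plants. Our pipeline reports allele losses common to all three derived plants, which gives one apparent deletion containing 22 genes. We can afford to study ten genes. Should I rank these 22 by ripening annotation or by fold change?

Rebuild the list before ranking it. Plants from cultured shoot tips can be chimeric or carry different deletions. Your pipeline drops a region whenever one plant retains the alleles, even if most of the line has lost them, so your best candidates may be missing.

Take sites heterozygous in all parental samples and plot losses for each derived plant separately. Keep runs across adjacent genes that stand out from parent-to-parent noise, including runs seen only once. Remaining heterozygous sites should approach 1/2. Include incomplete losses, since an allele on a copy deleted in a proportion f of cells sits near (1−f)/(3−f) if no other copy carries it.

Confirm each region in genomic DNA, including its copy number. Next, genotype dozens of plants in several tissues, including fruit, with parental controls, and score ripening in those plants. Prioritize regions whose presence tracks slow ripening, and only then rank their genes by annotation and expression. That association still does not prove causation.

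Your existing agreement filter remains suitable for point markers that identify the line.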